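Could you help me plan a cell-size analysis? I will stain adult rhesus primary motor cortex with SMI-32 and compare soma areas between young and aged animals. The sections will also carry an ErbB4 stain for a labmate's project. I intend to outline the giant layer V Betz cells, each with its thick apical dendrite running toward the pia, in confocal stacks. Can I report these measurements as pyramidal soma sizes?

Yes, you can. SMI-32 needs backing up when a few ambiguous overlaps are the whole basis for calling cells pyramidal. In rhesus areas 46 and 24, it labels the dendrites of some large multipolar ErbB4-positive cells, so a pyramidal claim about such overlap requires both confocal shape and an independent marker.

You are measuring Betz cells, whose size, layer V position and apical dendrites already make them unmistakable. Your labmate's channel plays no part in that identification, and a neurogranin series would add work without changing it.

Cut perpendicular to the cortical surface, and process both age groups alike so that shrinkage is comparable. Sample sections at regular intervals through matching parts of motor cortex, since Betz cell size varies across the motor map. Code the slides to conceal age. Outline each soma at its widest plane, using a fixed rule for where the dendrites begin, and skip somata truncated by the section surface. Summarize the areas for each animal, compare the groups, and report them as soma sizes of Betz pyramidal neurons.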